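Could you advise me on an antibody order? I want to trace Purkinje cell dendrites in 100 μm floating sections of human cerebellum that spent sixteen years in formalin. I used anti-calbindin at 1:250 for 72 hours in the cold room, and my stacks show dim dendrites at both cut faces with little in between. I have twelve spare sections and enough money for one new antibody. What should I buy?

Hold the order, because one incubation can leave a good antibody short of the center. Put spare sections in phosphate-buffered saline under ultraviolet light for 18–24 hours to lower autofluorescence. Permeabilize and block, then run three consecutive 72-hour incubations, shaking at 4 °C, making up your calbindin antibody anew at 1:250 each time. Wash and apply fresh secondary twice, for two hours each. You need neither retrieval nor clearing. Evidence at this thickness is limited, so look for continuous dendrites at mid-depth, alongside a no-primary control. Buy another antibody only if that fails.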